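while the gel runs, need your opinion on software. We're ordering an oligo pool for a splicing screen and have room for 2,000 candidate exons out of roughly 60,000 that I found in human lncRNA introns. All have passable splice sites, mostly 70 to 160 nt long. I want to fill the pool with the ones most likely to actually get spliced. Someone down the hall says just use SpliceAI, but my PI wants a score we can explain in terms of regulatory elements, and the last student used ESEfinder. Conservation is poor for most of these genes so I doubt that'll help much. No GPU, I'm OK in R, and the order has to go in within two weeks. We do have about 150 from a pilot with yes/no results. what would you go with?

I'd rank with SpliceAI and use a regulatory element score to explain the picks. It generally predicts splicing better than motif counts, needs no conservation data and runs without a GPU.

1. Run it on the pilot first, using the short custom-sequence Python example in its README, then export to R. Average the acceptor and donor probabilities at your exon boundaries. If the screen uses a minigene, score each insert within the reporter sequence, since that's what the cell sees.
2. Time that run. Expect hours to a few days for all 60,000 on CPUs, and prefilter with MaxEntScan if it's too slow.
3. Calculate mean ESRseq hexamer scores (Ke and colleagues, 2011) using Biostrings. These cover enhancers and silencers, whereas ESEfinder covers only a few SR proteins. Real exons tend to stand out from their introns, so also compare motif coverage in the exon and 100 nt of each flank, skipping the splice signals. Use (exon − flank) / max(exon, flank), separately for enhancers and silencers. Antisense Alus are silencer-poor even when unspliced, so compare those with each other.
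4. Fit a logistic regression on the pilot using ESRseq and the two MaxEntScan scores, with and without the contrasts, which may be weak in poorly conserved lncRNAs. Compare its cross-validated AUC with SpliceAI's AUC. With 150 results, small differences are noise. If they're close, use the regression, which gives your PI an explainable ranking.

I'd order about 1,700 top candidates, 200 spread across lower scores to test the ranking, and 100 pilot positives and negatives as controls.

Check oligo length now, because a 160 nt exon plus native splice sites and primer handles approaches the common 300 nt limit. Screen for your cloning sites too.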